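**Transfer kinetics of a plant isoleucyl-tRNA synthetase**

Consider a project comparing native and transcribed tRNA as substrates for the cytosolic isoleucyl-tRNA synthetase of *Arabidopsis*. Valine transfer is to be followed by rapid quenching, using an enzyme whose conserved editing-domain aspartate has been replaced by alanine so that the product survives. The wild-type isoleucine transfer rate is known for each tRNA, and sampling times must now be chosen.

Product accumulates exponentially as preformed enzyme-bound adenylate reacts with limiting tRNA, so samples must bracket the mutant's own half-life. The distant editing-site substitution can lengthen that half-life, although it spares transfer in *E. coli*. Because evidence across species is sparse, allow for anything from unchanged to fivefold slower transfer.

For each tRNA, measure background-corrected product at three and forty wild-type half-lives. Their ratio, f, gives k = −ln(1 − f)/t, where t is the earlier time. Spread further samples from one quarter to four times 0.693/k, and confirm the plateau.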